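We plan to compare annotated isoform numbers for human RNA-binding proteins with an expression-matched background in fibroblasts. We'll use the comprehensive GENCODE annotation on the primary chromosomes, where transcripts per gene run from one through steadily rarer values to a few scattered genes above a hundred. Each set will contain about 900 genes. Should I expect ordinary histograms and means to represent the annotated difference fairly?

With totals drawn from a reference catalogue, the thing to establish is whether the largest ones have been clipped. Clipping gathers unequal values at a single endpoint and usually makes groups look closer than they are. Ensembl's salmon annotation in release 112 probably does this at ten transcripts, so its top count is best read as a lower bound.

That problem requires a boundary at which the distribution abruptly ends. Yours fades gradually into isolated, very high values, which is the pattern for which no ceiling exclusion is needed.

Expect right-skewed histograms, with means that fairly summarise what is annotated. Keep all the genes in both sets, show the whole tail, and compare them with the usual permutation Wilcoxon test stratified by expression.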